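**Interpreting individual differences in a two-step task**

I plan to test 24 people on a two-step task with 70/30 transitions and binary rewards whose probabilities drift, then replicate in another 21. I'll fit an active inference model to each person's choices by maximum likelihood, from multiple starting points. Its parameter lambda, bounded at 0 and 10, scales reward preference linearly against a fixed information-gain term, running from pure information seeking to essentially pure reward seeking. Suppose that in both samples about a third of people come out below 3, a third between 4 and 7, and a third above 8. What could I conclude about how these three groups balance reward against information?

Lambda can only be measured where changing it changes choices, so start by comparing the two terms. Roughly, options might differ in reward probability by 0.2, giving a reward difference of about 0.2 times lambda. Information gain from a binary outcome is about 0.2 nats for an unfamiliar option and 0.05 after ten observations, so a typical difference might be 0.1 or less. The terms therefore balance near a lambda of 0.5 to 1, depending on your scaling. Reward is already about ten times larger at 5 and eighteen times larger at 9.

Beyond that balance point, raising lambda mostly makes choices more consistent, which a fitted inverse temperature can offset. If reward contributes about 1.5 to the log odds of a choice, information contributes roughly 0.75 at a lambda of 1, 0.15 at 5 and 0.08 at 9. A few hundred choices give an uncertainty of around 0.1 to 0.2, before allowing for trade-offs with learning rate and perseveration. The low end can be detected, but the gap between 5 and 9 is smaller than the noise. Fixing the temperature would only make lambda a measure of consistency.

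On such a flat likelihood, estimates scatter or run to the upper bound. Multiple starts cannot supply the missing information, and a second sample will reproduce the same artefact.

You therefore could not conclude that there are three strategies. The middle and upper groups are probably both reward dominated and indistinguishable, and 4 to 7 does not mean an even balance. The low group may give information more weight, particularly near or below 1, although inattentive responding can also land there. Simulate lambda from 0 to 10 with your trial count and other fitted parameters, refit, and inspect each person's profile likelihood. Merge the range where recovery flattens, which will probably leave one contrast between information-sensitive and mainly reward-driven people.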